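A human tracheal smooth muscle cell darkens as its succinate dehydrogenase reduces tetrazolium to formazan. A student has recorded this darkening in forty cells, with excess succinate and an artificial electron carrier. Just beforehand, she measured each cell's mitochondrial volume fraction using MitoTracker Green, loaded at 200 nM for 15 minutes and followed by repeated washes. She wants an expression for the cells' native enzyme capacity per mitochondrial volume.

Let native capacity be A and volume fraction be V. Labelling leaves a fraction f of the activity, so dividing the observed rate by V gives fA/V. MitoTracker Green can push f below one, even with washing and the carrier. A constant f preserves linearity, so her traces cannot reveal it.

Recovering A/V therefore requires a label with f near one. She should repeat with matrix-targeted GFP and, since evidence is sparse, check f by dividing mean labelled by mean unlabelled activity. She must also remeasure V throughout, because GFP can give larger volumes than MitoTracker.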